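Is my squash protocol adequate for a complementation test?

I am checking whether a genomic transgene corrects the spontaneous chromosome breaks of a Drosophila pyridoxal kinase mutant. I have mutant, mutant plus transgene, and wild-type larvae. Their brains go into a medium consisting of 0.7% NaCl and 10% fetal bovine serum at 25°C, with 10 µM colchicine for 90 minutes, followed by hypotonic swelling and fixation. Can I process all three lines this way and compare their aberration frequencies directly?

Yes, that protocol suits your comparison. Arrest becomes a concern in this mutant when its brains are incubated with added sugar. At 1% glucose, a large minority of dividing cells hold on to their spindles in colchicine, and tyrosine is then included to improve depolymerization. Your medium is just saline and serum. Under those conditions mutant cells lose their spindles as wild-type cells do, so there is no reason to supplement it.

Process the three lines side by side as you describe, and code the slides before reading them. A good target is 800 metaphases per line, drawn from eight or more brains. Work out 100 × aberrations / metaphases for each brain, and treat brains as your replicates when comparing lines.

Expect several aberrations per hundred cells in the mutant and fewer than one per hundred in wild type. If the transgene complements the mutation, that line should fall toward the wild-type level, and you can read the drop as correction of the breakage phenotype.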